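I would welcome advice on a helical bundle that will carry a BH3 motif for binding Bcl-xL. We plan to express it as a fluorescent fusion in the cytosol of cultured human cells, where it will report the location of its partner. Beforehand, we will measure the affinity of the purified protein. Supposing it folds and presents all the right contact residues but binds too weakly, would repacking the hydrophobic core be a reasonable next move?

Yes, repack the core. For a folded graft that binds poorly in an oxidizing environment, I would suggest trying single disulfides across the bundle, because a far-end pair is known to improve apparent affinity greatly in a designed three-helix scaffold. Your reporter, however, has to work in the cytosol. That compartment is reducing, so an engineered disulfide is unlikely to persist, and you are not passing over a useful variant by omitting one.

Design a handful of cores that fill cavities and relieve strained packing while keeping the BH3 contact residues unchanged. Purify each as a monomer and check that it is folded. Then measure binding across a concentration series in buffer containing a reducing agent, alongside the parent and a natural BH3 peptide. If the peptide does not bind, sort out the assay first.

Use the binding curves to choose, since a higher melting temperature does not guarantee a better binder. Put the tightest well-behaved core variant into your fluorescent fusion and proceed to the cells.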